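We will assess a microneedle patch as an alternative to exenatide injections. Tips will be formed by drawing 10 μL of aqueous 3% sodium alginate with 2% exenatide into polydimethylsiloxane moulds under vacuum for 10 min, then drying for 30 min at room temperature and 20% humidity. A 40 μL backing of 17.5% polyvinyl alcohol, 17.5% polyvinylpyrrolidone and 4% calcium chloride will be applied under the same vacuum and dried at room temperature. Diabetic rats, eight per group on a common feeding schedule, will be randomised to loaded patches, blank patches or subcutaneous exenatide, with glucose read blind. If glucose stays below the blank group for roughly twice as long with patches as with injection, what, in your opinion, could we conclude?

Calcium from the backing diffuses into the alginate tips and cross-links them, while the polyvinyl alcohol and polyvinylpyrrolidone provide support. In skin, the tips take up fluid and swell into a gel from which exenatide diffuses. This can form a small depot, whereas injected solution is absorbed and cleared within hours.

Might fabrication damage the peptide? That would be a concern with heat, organic solvents or reactive cross-linkers, but this process uses water, room temperature, brief vacuum and ionic gelation. Exenatide has only 39 residues, no disulfides and no elaborate fold to lose, and drying in a polymer matrix tends to restrict aggregation. The outcome also tests function directly. Inactivated peptide would weaken the response, and could not account for prolonged glucose lowering relative to blank patches. Some minor loss would leave that reading intact.

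I would conclude that the patch delivers biologically active exenatide through rat skin and, at the doses compared, lowers glucose for about twice as long as injection. The blank patches account for the polymers and the stress of application, while randomisation, common feeding and blind readings make the comparison credible. The longer action is consistent with sustained release from the calcium alginate tips, and it supports developing the patch as an alternative that may need less frequent dosing.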